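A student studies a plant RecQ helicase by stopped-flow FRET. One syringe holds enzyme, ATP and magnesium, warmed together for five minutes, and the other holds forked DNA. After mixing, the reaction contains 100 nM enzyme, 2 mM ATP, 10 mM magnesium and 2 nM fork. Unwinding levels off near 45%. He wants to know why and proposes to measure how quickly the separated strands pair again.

Question 1. When can the way a reaction is started make a helicase look weaker than it is?

Answer. This can happen in a multiple-turnover assay when enzyme waits on DNA without nucleotide and ATP is supplied last. For at least one helicase, prior exposure to ATP and magnesium gives substantially more product.

Question 2. Could that account for this student's plateau?

Answer. It could not, because his enzyme already spends five minutes with ATP and magnesium before encountering the fork. His proposal to examine reannealing is the right next move.

Question 3. How should he proceed?

Answer. He should mix the two separate strands at assay concentrations in the same buffer and follow FRET, with and without protein. Pairing on the timescale of unwinding would support his explanation. An unlabeled capture strand offers another check, although it may also sequester enzyme. If pairing is too slow, he should add fresh enzyme or fresh ATP at the plateau in separate cuvette reactions, to test for inactivation and depletion.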